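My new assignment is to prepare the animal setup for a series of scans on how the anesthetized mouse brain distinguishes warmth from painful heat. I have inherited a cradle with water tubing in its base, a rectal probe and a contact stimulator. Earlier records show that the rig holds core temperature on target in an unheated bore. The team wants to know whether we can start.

Core temperature does not tell me how hot the skin against a heater is. The cooler the air and the smaller the contact, the hotter that skin must get to keep the core on target. Floor heating alone can put it at 44–47 °C, beyond the nociceptor threshold of roughly 40–42 °C, while the back sits around 35 °C. Our bed could rival our painful stimulus.

Before approving it, I'll calibrate fine fiber-optic sensors in the magnet, where some read several degrees low. Once a mouse is stable in position, the crucial reading is between skin and floor, right over the tubing. I'll also log mid-trunk and front contact, back, scalp, air and stimulated skin individually.

If any floor contact tops about 39 °C, simply lowering the water would chill the animal. I'll need to cut heat loss, ideally with a grid inside a chamber whose separately heated floor and shell keep air near 36 °C. Rectum, back and belly should then stay within about 0.5 °C of target. I won't promise larger brain responses, because that remains untested.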